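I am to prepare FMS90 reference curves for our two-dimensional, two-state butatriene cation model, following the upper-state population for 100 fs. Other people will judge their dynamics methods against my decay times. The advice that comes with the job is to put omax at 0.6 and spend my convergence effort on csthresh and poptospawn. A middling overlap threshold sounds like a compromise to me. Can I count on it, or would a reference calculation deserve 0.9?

Yes, I can count on it. In this model, 0.6 avoids the extra slowdown in population transfer that occurs at both 0.9 and 0.1. Choosing 0.9 would hand everyone an artificially long lifetime.

I need to remember that omax is both a floor and a ceiling. At the spawning point, it is the floor on the child's overlap with its parent. After back-propagation, it is the ceiling on the child's overlap with the existing basis. A high floor loses useful children, and so does a low ceiling. About 0.4–0.6 is a reasonable range, though its edges are a judgment call.

That choice alone won't converge my curves. A high coupling threshold, csthresh, sharply slows decay in this model and can shift populations more than omax does. Setting poptospawn, the population a function needs before it may spawn, above 0.1 traps population. Good norm and energy conservation would not alert me to the missing spawns.

I will fix omax at 0.6, set poptospawn to 0.005, and reduce csthresh on the same initial conditions until the curves stop moving.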